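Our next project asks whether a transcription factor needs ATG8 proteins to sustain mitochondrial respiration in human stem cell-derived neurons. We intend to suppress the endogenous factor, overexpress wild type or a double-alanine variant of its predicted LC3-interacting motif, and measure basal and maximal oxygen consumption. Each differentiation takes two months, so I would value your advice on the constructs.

Settle what your variant binds before committing neurons, because normal respiration could simply mean that it still engages ATG8. When LMX1B is overexpressed in human cells, the two alanines weaken its association with LC3B and GABARAP-L2, while the other four paralogs bind much as before and the protein still works. Removing the core and its downstream flank weakens all six interactions and impairs function.

Clone that deletion too, spanning −1 through +8 with the aromatic residue as 0. In HEK293T cells, capture wild type and each variant with all six GFP-tagged paralogs, using GFP alone for background. Blot 5% inputs and p62 as a positive control, correct for input and recovered bait, and repeat.

A usable variant must lose much of its binding to every paralog that captures wild type. Favor the alanines if both pass. If only the deletion passes, check its abundance, nuclear localization and DNA binding. Normal results would support attributing a respiratory defect to lost ATG8 binding, though direct damage to transcriptional activation would remain possible. Begin differentiating once a variant passes, and otherwise search for another binding site.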